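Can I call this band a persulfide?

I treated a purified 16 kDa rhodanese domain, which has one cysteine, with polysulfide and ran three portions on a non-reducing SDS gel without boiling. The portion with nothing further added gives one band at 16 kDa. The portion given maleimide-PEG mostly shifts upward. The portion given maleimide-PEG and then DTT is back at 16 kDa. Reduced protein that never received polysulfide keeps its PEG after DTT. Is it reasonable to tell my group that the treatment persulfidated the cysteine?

Best answer: Yes, the usual interpretation holds for your sample.

A shift that DTT reverses can mislead when polysulfide has joined two subunits through a sulfur bridge. Such a bridge can break during labeling, so protein that was entirely a covalent dimer can end up as PEGylated monomer. The way to find out is to look at treated protein that never met the label.

Your first portion is exactly that, and it runs at 16 kDa with nothing near 32 kDa. There was no dimer for the labeling step to break. With only one cysteine, the domain cannot form a bridge within its own chain either. Your reduced control also behaves properly, since PEG attached to an ordinary thiol stays on in DTT.

Go ahead and report that the treated protein is monomeric and carries a DTT-reversible adduct supporting a persulfide or longer sulfur chain. The gel cannot count the sulfurs. If you want that number, measure the intact mass after iodoacetamide treatment. A trapped persulfide adds 89 Da, and each further sulfur adds 32 Da.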